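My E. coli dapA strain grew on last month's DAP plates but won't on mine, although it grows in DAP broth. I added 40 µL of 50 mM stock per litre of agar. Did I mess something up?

Your plates have about 150 times too little DAP. Adding 40 µL of 50 mM stock to a litre gives 2 µM, and the usual concentration is 300 µM (0.3 mM). You need 6 mL of that stock per litre, equivalent to about 57 mg of DAP. Growth in broth and on the older plates suggests the strain is fine.

For the next batch:

- Autoclave the agar and cool it to about 50 to 55 °C.
- Check that the sterile stock is fully dissolved, since DAP can come out of solution in the cold.
- Add 6 mL per litre, or 3 mL per 500 mL, along with any antibiotics, and swirl well before pouring.
- Store the plates bagged at 4 °C and aim to use them within about a month.

You can also rescue the plates you've already poured. Spread 150 µL of stock on each 25 mL plate, let it dry, and allow a couple of hours for it to diffuse before streaking. Label the untreated ones so nobody mistakes them for working DAP plates.

Streak from your growing broth or the glycerol stock onto one corrected plate and one without DAP. After a night at 37 °C, you should have colonies only on the corrected plate, which confirms both the fix and the auxotrophy. A faint haze at the start of the streak without DAP is just carryover from the broth.

If the corrected plate stays blank, check that you used the same DAP stock as in the successful broth and that any antibiotic matches the strain. Remake the stock if it's a different one.

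It's also worth looking at where the 40 µL came from. It is about right for a 5 to 7 mL overnight culture, so a volume per tube may have been copied into the plate recipe.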